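**Blocking rod and cone signals in flat-mount mouse retina**

In whole-cell recordings from mouse R-cells, an ON-dominated bistratified ganglion cell type, L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM) leave the OFF pathway partly working. Transient hyperpolarizations at light onset and offset shrink greatly compared with L-AP4 alone, but a modest hyperpolarization persists throughout a long light step, and some cells burst at offset. If you assume complete blockade, you risk attributing leftover rod or cone signals to melanopsin or gap junctions.

The leak depends largely on GluK1 (GluR5) kainate receptors, probably at the synapse from cones to OFF bipolar cells. Adding the selective antagonist ACET (1 μM) removes most of it. Whether more DNQX or longer exposure would work equally well is not established.

Suspect this leak when a hyperpolarization barely changes with intensity. By contrast, the melanopsin-like response in wide-field amacrine cells coupled to melanopsin ganglion cells is a slow depolarization that grows with intensity and survives ACET. Even apparent ON cells can have hidden OFF input: in R-cells, L-AP4 reverses the light response from depolarization to hyperpolarization.

The usual cocktail remains reasonable for population spike recordings with brief flashes. On multielectrode arrays, DNQX (20 or 80 μM) with AP4 can abolish detectable rod- or cone-driven spiking to 0.5–2 second flashes without ACET, although absent spiking does not establish a flat membrane voltage. ACET is also unnecessary for blocking only the ON pathway or recording dissociated ganglion cells.

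Results differ between labs, and the leak is not established in other cell types, so check your own preparation:

1. Record in control medium, then in L-AP4, then with D-AP5 and DNQX added.
2. Examine the sustained response and the period after offset. One way is to give 15-second steps at about 11 to 13.5 log photons/cm²/s and compare the last five seconds with baseline, using the lower voltage envelope to limit distortion by spikes.
3. Repeat about ten minutes later. If healthy cells give flat traces, the three drugs with that wait are enough for that cell type.
4. If a response persists, add ACET, keeping some cells in the three drugs equally long to control for slow wash-in or rundown. Seek another source for any response that ACET leaves unchanged.

When you need the OFF pathway silenced in R-cells, or wherever this check reveals the leak, include 1 μM ACET with the other three drugs.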